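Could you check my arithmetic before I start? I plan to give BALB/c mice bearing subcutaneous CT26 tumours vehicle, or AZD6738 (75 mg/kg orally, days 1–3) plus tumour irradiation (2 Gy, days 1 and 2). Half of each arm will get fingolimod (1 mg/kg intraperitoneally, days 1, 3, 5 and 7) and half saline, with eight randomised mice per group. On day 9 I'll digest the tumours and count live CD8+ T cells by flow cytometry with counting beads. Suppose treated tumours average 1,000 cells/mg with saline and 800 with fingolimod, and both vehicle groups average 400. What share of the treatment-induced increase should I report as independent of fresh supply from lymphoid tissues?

Treatment adds 1,000 − 400 = 600 cells/mg with saline and 800 − 400 = 400 cells/mg with fingolimod. The retained share is therefore 400/600. Dividing 800 by 1,000 would wrongly include the baseline.

One concern is that the blockade could lapse between doses, letting new arrivals pass as local cells. Explaining the whole retained increase would require recruitment at about two-thirds of its normal level. That is unlikely, because fingolimod clears slowly and lymphopenia after 1 mg/kg generally outlasts 48 hours, which also covers the gap from day 7 to harvest. A blood count on day 9 would document this.

Tumour size also affects the interpretation, since a smaller tumour can have more cells per milligram without gaining any. Halving the mass could double the density, which is plausible enough with this treatment to justify reporting weights and total counts alongside. It would not alter the calculated share of the density increase, but it would weaken any claim of local proliferation.

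The figure to report is about 67% of the treatment-induced increase in CD8+ T-cell density, described as persisting under blockade of lymphoid egress. The remaining 33% is fingolimod-sensitive. The persistent portion may reflect proliferation, survival, retention or reduced tumour mass.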